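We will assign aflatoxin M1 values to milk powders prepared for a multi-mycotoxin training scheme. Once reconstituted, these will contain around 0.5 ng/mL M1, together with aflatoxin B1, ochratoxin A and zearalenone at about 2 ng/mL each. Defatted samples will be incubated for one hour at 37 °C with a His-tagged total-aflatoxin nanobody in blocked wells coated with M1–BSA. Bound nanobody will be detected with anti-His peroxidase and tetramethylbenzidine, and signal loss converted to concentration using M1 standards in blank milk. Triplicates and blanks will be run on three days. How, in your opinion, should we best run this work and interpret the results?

The deciding issue is what the nanobody recognizes. Aflatoxin M1 is hydroxylated B1, and a total-aflatoxin binder is chosen to recognize that shared structure. Free B1 will therefore keep it off the M1–BSA coating, and the lost signal will be counted as M1. With B1 in fourfold excess, even 5% cross-reactivity would add roughly 20% to the result. Comparable recognition is much more likely, giving roughly 2.5 ng/mL instead of 0.5, or more if B1 is preferred. Blank-milk standards and repeated days cannot expose this bias.

Ochratoxin A and zearalenone are structurally unrelated to the aflatoxins, so meaningful competition at 2 ng/mL is implausible.

This ELISA should therefore not be used to assign M1 values, since it will probably overestimate them several-fold. Assignment should use immunoaffinity cleanup followed by HPLC with fluorescence detection, or LC-MS/MS with isotope-labelled M1, which separates M1 from B1. Recovery should be checked with both toxins present, and values converted to a powder basis using the reconstitution ratio. Blank milk spiked with 2 ng/mL B1 alone, 0.5 ng/mL M1 alone and both together will show the size of the ELISA bias. Any ELISA results should be reported only as combined aflatoxin response in M1 equivalents.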